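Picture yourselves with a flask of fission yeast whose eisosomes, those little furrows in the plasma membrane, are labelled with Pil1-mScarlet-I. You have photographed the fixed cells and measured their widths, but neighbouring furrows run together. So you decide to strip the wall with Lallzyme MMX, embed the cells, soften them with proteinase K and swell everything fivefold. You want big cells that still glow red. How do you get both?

Somebody will discover that Lallzyme has a little protease in it and reach for an inhibitor. Please put that bottle back. You are already going easy on proteinase K: three units per millilitre, thirty minutes, thirty-seven degrees. And I mean units you have measured on casein, because labels can flatter. At that dose, you appear to need the head start Lallzyme gives you. Take it away, and your gel swells while the cells lag behind or twist out of shape. Think of the two digestions as drawing on one budget.

How, then, do you look after the colour? Use no detergent before the wall comes off. Detergent dims the cells and possibly lets the enzyme reach your tag. Then put 0.05 percent fresh glutathione into the gel, because polymerization makes damaging radicals. You can hope to keep nearly half your light.

Our explanation is an inference from slender evidence, and antibody protocols may behave differently. So measure your cells and their nuclei. Are both five times wider? And whenever you change the wall digestion, titrate proteinase K again.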